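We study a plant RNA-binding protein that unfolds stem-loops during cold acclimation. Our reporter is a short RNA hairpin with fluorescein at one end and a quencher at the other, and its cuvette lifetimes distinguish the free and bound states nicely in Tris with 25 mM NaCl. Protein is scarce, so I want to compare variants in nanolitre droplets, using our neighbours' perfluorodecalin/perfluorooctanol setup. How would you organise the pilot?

I would build the pilot around 150 mM NaCl, supplied in both the RNA and protein streams. A labelled DNA hairpin can give a distorted decay in these droplets at low salt despite behaving perfectly in a cuvette, and higher salt removes the effect. A similar shift in your reporter could be scored as unfolding. Whether RNA behaves the same way is uncertain, so check it as follows.

1. Confirm in a cuvette that your protein still binds at 150 mM NaCl, since salt often weakens binding to RNA.

2. Measure free and protein-bound reporter in droplets and in the cuvette, using identical buffer. Dilute each partner before combining them to limit aggregation.

3. Compare each lifetime and amplitude, without assuming which direction an error would take. If they differ, add salt to both formats until they coincide.

4. Make sure an equilibrated mixture reads the same early and late in the channel.

If binding requires low salt, or the decays never converge, try a more effectively passivating surfactant and redo these checks before comparing variants.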